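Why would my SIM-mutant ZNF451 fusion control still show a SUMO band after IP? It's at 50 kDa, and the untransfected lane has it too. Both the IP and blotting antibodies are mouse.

That band is almost certainly the heavy chain of your IP antibody. It runs at 50 kDa and is recognised by your anti-mouse secondary, which explains its presence in the untransfected lane. To confirm, probe a duplicate blot with secondary alone.

Any of these should fix it:

- The easiest change is a light-chain-specific secondary, which leaves only a 25 kDa band, or one that prefers native IgG, such as TrueBlot, with fully reduced and boiled samples.
- A rabbit anti-SUMO with a cross-adsorbed secondary also works on your existing eluates.
- For future IPs, nanobody beads or peptide elution keep heavy chain out of the sample, if your tag allows.

Any remaining signal specific to the mutant could be real, since mutating only one of the two SIMs can leave activity in cells. This may not hold for every fusion, so check against the unfused target, and mutate both SIMs if extra SUMOylation persists.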